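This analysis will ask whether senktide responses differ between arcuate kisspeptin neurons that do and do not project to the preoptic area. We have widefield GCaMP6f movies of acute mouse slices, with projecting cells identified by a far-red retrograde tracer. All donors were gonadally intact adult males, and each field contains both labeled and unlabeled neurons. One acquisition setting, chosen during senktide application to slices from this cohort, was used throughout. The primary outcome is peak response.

Separate illumination settings can be necessary when a comparison spans intact and gonadectomized mice. Gonadectomy can make these neurons severalfold brighter at rest, so light chosen for intact tissue may saturate the camera during stimulation. Here every donor was intact, and the cells being compared share a slice and a hormonal history. That source of unequal brightness is absent, and the recordings will be analyzed as acquired.

For each cell, we will subtract background and define F0 as mean fluorescence during event-free frames before senktide. We will calculate ΔF/F0 = (F − F0)/F0 and take its maximum within a response window fixed in advance. Routine quality checks will cover movement, bleaching and saturated pixels, with exclusions made before tracer status is revealed.

Peak response will be compared in a mixed model with tracer status as a fixed effect and slices nested within mice as random effects. We will report the estimated difference and its 95% confidence interval. No additional illumination pilot, baseline matching or power correction is required.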